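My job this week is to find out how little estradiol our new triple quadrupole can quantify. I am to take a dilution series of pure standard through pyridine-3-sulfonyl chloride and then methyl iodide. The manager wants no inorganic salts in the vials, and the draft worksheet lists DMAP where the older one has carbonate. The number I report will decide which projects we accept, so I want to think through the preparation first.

Following that worksheet would make the instrument look worse than it is. DMAP in place of carbonate takes away more than half the signal with this reagent, against about a third with dansyl chloride. With noise unchanged, I'd report a limit over twice as high as necessary, and an internal standard couldn't rescue it.

Quinuclidine in acetonitrile meets the salt rule and gives approximately the carbonate response. Why it does better is unknown, but it works for exactly these standards. I'd only prefer DMAP if we were using the aryl fluoride MPDNP-F, where it is slightly ahead.

Each dried level gets 20 µL of 2 mg/mL sulfonyl chloride and 20 µL of 1 mg/mL quinuclidine, both in acetonitrile, then 15 minutes at 60 °C and evaporation. Next comes 500 µL of 20% (v/v) methyl iodide in acetonitrile for 30 minutes at 80 °C. I'll dry under nitrogen at 40 °C, take up in 40 µL of mobile phase, and inject 10 µL. I'm changing the worksheet to quinuclidine today.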